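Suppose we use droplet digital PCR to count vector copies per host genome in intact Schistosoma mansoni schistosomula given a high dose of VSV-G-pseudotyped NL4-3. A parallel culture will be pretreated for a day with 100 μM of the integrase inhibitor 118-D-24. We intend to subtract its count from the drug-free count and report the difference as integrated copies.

Droplets register any DNA bearing the target, so the count is S = P + U + I, the sum of carried-over plasmid, unintegrated cDNA and integrated DNA.

The subtraction equals I on the assumption that the drug eliminates I and leaves the other terms unchanged. Yet in these larvae, for unknown reasons, the inhibitor does not detectably lower the provirus PCR signal, although drug-free larvae contain sequenced integrations. Droplets count the same templates, so a difference near zero cannot establish that I is zero.

Address the terms separately. Split DNase-treated vector, heat one portion at 65°C for two hours, and compare matched doses at 24–48 hours. Plasmid survives this heating, so a heated count near background argues against P. Since heating can also block entry, the difference still contains both U and I.

Only integration joins vector to chromosome. Sequence junctions with at least 30 uniquely mapped host bases at mapping quality 30. Library artifacts can mimic such joins, so tally separately those with integrase's signature, the long terminal repeat's final CA directly against host DNA.

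Report S as total vector DNA, and infer integration from heat sensitivity together with CA junctions.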